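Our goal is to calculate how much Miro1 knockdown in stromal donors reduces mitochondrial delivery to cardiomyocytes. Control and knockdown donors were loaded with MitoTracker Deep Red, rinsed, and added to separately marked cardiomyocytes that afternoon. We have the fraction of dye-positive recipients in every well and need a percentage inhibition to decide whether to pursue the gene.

Start with how a recipient becomes positive. A fraction T receives mitochondria. Of the remainder, a fraction L absorbs enough dye, released by donors after rinsing, to cross the threshold. Ignoring autofluorescence, the observed fraction is:

P = T + (1 − T)L.

If control (c) and knockdown (k) donors leak equally, then:

Apparent inhibition = (Pc − Pk)/Pc = (Tc − Tk)/[Tc + L/(1 − L)].

True inhibition is (Tc − Tk)/Tc. Leakage therefore shrinks the apparent effect, severely when transfer is rare. Your data cannot separate T from L, so repeat the experiment with L minimized.

Stain a day early, rinse with PBS, wash five times in medium, and **rest the attached donors without dye for 24 hours**. Wash twice more at harvest.

Support for this interval is limited, so estimate L for each donor group using 0.4 µm inserts throughout the assay, subtracting the positive fraction obtained with unstained donors. Once L is near zero and median fluorescence is unshifted, report 100 × (1 − Pk/Pc). Confirm with a mitochondrial fluorescent protein, since inserts miss contact-dependent dye passage.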